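A choice made once and copied into every repeat contributes nothing to the error bars, however much it affects the answer. Evolutionary dates anchored by one distant fossil can look precise under resampling, then shift by millions of years when sequences are reprocessed, probably because relative branch lengths change.

Similarly, a fluorescent signal of fusion between two sets of membrane bubbles can be reproducibly strong, then weak when their labels are exchanged. Dye moving without fusion is one possible explanation. More repeats would expose neither problem.

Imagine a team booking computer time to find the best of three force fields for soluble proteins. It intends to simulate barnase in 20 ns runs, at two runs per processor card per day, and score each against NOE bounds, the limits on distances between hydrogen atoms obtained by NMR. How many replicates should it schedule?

Barnase is copied into every repeat like the processed sequences, and the score is fixed like the labels. Extra runs would sharpen a verdict that might reverse with another protein or measure, spending the allocation on false confidence.

The team should book three runs per force field for each of dozens of proteins. Since NMR averages over many molecular shapes, each trio must be pooled before violations are calculated. The largest violations need inspecting, because one residue with misidentified signals can sway the contest. Hydrogen bonds, surface area and compactness should be scored too, and each measure tested with a mixed-effects model, which separates force-field effects from variation among proteins.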